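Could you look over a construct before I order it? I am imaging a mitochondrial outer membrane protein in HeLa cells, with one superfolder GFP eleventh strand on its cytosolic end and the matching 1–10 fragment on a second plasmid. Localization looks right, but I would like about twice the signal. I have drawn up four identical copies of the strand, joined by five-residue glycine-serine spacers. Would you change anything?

Order the construct as drawn. Repeats need redesign when a strand that works alone performs badly in tandem, as happens with mNeonGreen3A, probably through hydrophobic contacts between copies. Your strand comes from superfolder GFP, which repeats well with ordinary spacers. Four copies should give roughly two to three times your present signal, so there is no reason to trim or substitute residues.

Keep the array on the cytosolic end of your protein, where the large fragment can reach it. Transfect four parts large-fragment plasmid to one part tag plasmid, using the same total DNA in every well. Express a reference fluorophore from the tag's transcript and a separate marker with the large fragment.

Run the old and new tags together. Among marker-positive cells, take the median green-to-reference ratio for each, then divide the four-copy value by the one-copy value. An intact GFP fusion provides a useful benchmark, and a gain below four is normal. Before switching over, confirm that the spectrum and mitochondrial pattern are unchanged and that the brightest cells are free of aggregates.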